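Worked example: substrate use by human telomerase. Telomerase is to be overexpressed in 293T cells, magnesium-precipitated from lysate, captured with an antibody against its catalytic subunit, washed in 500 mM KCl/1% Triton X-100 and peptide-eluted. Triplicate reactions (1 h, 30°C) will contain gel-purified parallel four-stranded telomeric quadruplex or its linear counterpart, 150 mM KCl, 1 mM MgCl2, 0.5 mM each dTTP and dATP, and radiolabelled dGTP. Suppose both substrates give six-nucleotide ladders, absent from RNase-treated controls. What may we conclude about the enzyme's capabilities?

The signal is labelled dGTP added to a DNA strand. Its six-nucleotide periodicity and RNase sensitivity identify telomerase repeat synthesis. Because the products are read on a denaturing gel, however, they retain no record of their starting fold, and the substrate must be followed from purification onwards.

The main alternative is that free strands survive purification or escape during incubation and serve as the real primers. Gel purification removes most unassembled strands, and parallel four-stranded quadruplexes generally dissociate very slowly in potassium. An hour at 30°C in 150 mM KCl should therefore leave nearly all of the material folded, unlike an intramolecular fold that can repeatedly open and close. Since only a small fraction of primer is extended, trace free strand could still contribute, particularly to a faint ladder. To explain a ladder comparable to the linear control, though, that trace would have to nearly saturate the enzyme, which is less likely for the short strands normally used in such assemblies. A native gel after mock incubation, with a linear-primer reaction at the free-strand concentration found, would bound this contribution.

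A second possibility is that a helicase accompanies the enzyme and opens the substrate, perhaps using dATP. It would have to persist in useful amounts through precipitation, antibody capture, washing in high salt and detergent, and specific peptide elution. Most loosely associated proteins are left behind at those steps, so this is unlikely, although tightly bound telomerase partners remain.

The reasonable conclusion is that purified human telomerase can use this parallel intermolecular quadruplex as a substrate and add multiple repeats, as it does with linear DNA. Since the 3′ end must pair with the RNA template, some local opening is implied. The ladders do not establish complete unwinding, equal efficiency on the two substrates, use of other quadruplex topologies, or the same activity in cells.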